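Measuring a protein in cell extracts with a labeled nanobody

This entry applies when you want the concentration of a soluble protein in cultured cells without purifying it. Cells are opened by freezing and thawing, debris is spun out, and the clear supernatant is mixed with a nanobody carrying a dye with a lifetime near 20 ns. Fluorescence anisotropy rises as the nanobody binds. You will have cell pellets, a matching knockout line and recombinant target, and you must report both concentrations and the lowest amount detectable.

Digest the lysate's DNA and RNA before you characterize the assay. Both remain in clear supernatant, where they can slow the free probe and mimic binding.

The Perrin equation, r = r0/(1 + τ/θ), shows why. With r0 = 0.4, lifetime τ = 20 ns and rotational correlation time θ near 9 ns, a free nanobody should read 0.12. Lengthening θ by half gives 0.16, about a quarter of the window for a 50 kDa target.

1. Freeze-thaw three times in PBS with 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. The enzyme requires magnesium.
2. Add a Benzonase-type nuclease, which cuts both DNA and RNA. Start with 90 minutes at 37 °C for 50 million cells per mL. Try colder digestion if the target is unstable.
3. Spin at 20,000 × g for 20 minutes at 4 °C to remove debris. Incubate the supernatant with probe for 10 minutes and read.
4. Compare an irrelevant nanobody bearing the same dye in buffer, digested lysate and lysate incubated without enzyme. Increase dose or time until background plateaus. Report the drop as nuclease-sensitive background, because viscosity is an unproven explanation and dye binding may contribute.
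5. Immunoblot to confirm that the target stayed intact and soluble.
6. If an offset persists, test probe-free lysate for optical background, then test for nonspecific binding. Only what survives is a practical floor.
7. Subtract a parallel irrelevant-nanobody reading from each sample. This removes residual offset but cannot recover lost range.
8. Spike recombinant target into identically digested knockout lysate, staying below saturation. Top up wells with knockout lysate so that all contain the same total amount.
9. Calculate the detection limit as 3.3σ/slope, taking σ as the standard deviation of digested, target-free blanks. Undigested blanks would describe a background you could have reduced.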